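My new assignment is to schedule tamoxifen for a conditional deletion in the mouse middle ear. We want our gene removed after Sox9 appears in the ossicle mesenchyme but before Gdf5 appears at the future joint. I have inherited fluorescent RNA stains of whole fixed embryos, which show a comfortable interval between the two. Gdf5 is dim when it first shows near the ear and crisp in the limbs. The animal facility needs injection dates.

What catches my attention is that the deadline for deletion rests on a dim transcript, deep in dense arch mesenchyme, scored in whole mount. Gdf5 could already be on during my comfortable interval. I would then delete too late and might wrongly conclude that our gene is unnecessary for starting the joint. The limbs cannot vouch for detection near the ear, and a stronger probe mix cannot either.

Before booking injections, I need both onsets from hybridization chain reaction (HCR) on fresh-frozen sections. I'll stage embryos by morphology, freeze the heads unfixed, and collect 12–20 µm sections across the entire ossicle region. After fixing on the slide, I'll probe both genes together, with Gdf5 in the cleanest channel. I want signal above adjacent no-probe controls in several embryos, and I'll keep sampling earlier until it disappears.

This concern is extrapolated from Scx in the jaw, so the interval may hold. I'll schedule from the section dates, allowing time for recombination. If those dates coincide, I have no demonstrated window to aim for.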